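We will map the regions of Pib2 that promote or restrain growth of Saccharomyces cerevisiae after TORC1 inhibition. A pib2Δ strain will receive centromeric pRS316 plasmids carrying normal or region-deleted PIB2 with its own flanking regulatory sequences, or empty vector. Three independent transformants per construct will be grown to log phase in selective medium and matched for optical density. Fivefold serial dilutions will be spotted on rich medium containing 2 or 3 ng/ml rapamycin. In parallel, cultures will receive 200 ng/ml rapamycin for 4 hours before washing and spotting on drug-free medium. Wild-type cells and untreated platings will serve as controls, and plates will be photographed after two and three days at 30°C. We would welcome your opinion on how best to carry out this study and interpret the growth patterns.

I start by asking what these spot assays rely on. They were established in budding yeast and need rapamycin-sensitive cells whose growth reports TORC1 activity, which fits this system. Low-dose plates test growth under partial inhibition, while the pulse tests restart after strong inhibition. Rapamycin lingers inside washed cells, but that is part of the recovery challenge, and equal washing makes it comparable.

I wonder about losing pRS316 on rich medium. Centromeric plasmids are typically lost at roughly a few percent per division or less, and these cultures start under selection. Most founding cells would have to lose theirs to erase a fivefold dilution step, so I would keep the rich plates. I would give the wild type empty pRS316 to match its uracil status and preculture.

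I also consider whether a deletion simply destabilises Pib2. Native regulatory sequences limit expression artefacts but cannot guarantee equal protein levels. That would leave the growth result valid while changing its explanation, so I would check abundance for inactive variants before assigning a specific function to the missing region.

I would run the study as planned, using freshly prepared rapamycin plates with the controls on each. Full-length PIB2 should restore roughly wild-type behaviour, while empty vector should be sensitive and recover poorly. Provided untreated growth is similar, a deletion that grows worse than full-length marks a region promoting growth after inhibition, and one that grows better marks a restraining region. I expect enhanced growth to show most clearly at 2 or 3 ng/ml, since full-length recovery may already be near maximal. Comparing days two and three will help distinguish delay from persistent failure, and Sch9 or Rps6 phosphorylation can then connect the main phenotypes directly to TORC1.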